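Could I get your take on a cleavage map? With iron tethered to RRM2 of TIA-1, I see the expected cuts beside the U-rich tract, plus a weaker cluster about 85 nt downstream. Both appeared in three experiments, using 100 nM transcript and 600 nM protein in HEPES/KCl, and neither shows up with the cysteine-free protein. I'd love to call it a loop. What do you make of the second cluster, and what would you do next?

The second cluster looks real, but I wouldn't call it a loop yet. With 600 nM protein and a sixfold excess over RNA, my first bet is another TIA-1 molecule on a weaker site. Your cysteine-free control shows that the cuts need tethered iron, but not that one protein makes both clusters. The other candidates are an RNA fold that brings the regions together and a loop induced by TIA-1.

I'd look downstream for short U runs, then do the following:

1. Titrate the protein through 25, 50, 100, 200 and 600 nM, with a gel shift alongside. If the downstream cluster appears later, especially with a slower complex, that favours a second site. A constant ratio between clusters fits one complex, though cooperative binding can look the same.
2. Disrupt the main U-rich tract with substitutions that preserve the predicted fold. This is the most informative test, because an independent site should still be cut, whereas cuts delivered from the main site should disappear.
3. Probe a downstream fragment of about 60 nt on its own. Cleavage at the same positions shows that it recruits TIA-1 independently. A blank is less decisive, since the fragment may fold differently.
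4. Add tRNA at 10 to 100 µg/mL. Selective loss of the downstream cuts points to weak additional binding.

These can share a gel or two. Keep at least 70% of the RNA uncut, since multiple hits distort the ratio between clusters.

If the distant cuts depend on the main tract and persist at low occupancy, compare SHAPE profiles with and without protein. Should a stem appear to bring the sites together, break it and restore it with compensatory mutations. Loss and rescue of the distant cuts would be strong evidence. To exclude bridging between transcripts, mix end-labelled tract mutant with unlabelled wild type and check that the mutant stays uncut.

For now, you can describe it as a reproducible secondary cleavage site near the RRM2 probe.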